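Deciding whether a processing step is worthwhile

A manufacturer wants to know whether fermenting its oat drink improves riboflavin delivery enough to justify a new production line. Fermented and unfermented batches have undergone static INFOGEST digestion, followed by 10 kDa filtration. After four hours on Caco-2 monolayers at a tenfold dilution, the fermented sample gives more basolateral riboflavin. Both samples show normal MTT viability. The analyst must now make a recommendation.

The recommendation must wait for evidence that both barriers stayed intact. Removing whole enzymes at 10 kDa can leave a filtrate that makes living monolayers leaky, which MTT does not reveal. A 3 kDa cutoff generally protects them at 1:10.

Prepare both drinks and a water digest identically. Clarify them at 4,500 × g for 10 minutes, then ultrafilter at 3 kDa and 4,000 × g for 60 minutes, both at 4°C. Check riboflavin recovery, because any protein-bound fraction may be retained. Sterilize at 0.22 µm and keep at −80°C. Dilute tenfold in serum-free, phenol red-free DMEM, allowing for its own riboflavin.

Because experience varies among laboratories, verify each drink over the full four hours. Divide final transepithelial resistance by initial resistance, then divide by the same ratio for medium-only wells. Both this value and relative viability must reach 80%. A failing water digest suggests digestive fluid residues, whereas failure of a drink alone suggests food components. Either calls for more dilution. Only a transport advantage that persists across intact barriers should inform the investment.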